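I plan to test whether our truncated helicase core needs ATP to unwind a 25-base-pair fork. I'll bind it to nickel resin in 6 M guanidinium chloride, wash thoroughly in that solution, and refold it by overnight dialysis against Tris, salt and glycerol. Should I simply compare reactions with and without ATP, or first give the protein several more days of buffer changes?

You're proposing to add something that the sample might already hold, which can make an essential input look unimportant. Snail neurons, for instance, barely respond to a nitric oxide donor inside ganglia, probably because the tissue already makes plenty. The helicase version is that a core purified in its folded state can apparently retain cellular nucleotide through overnight dialysis and unwind DNA without added ATP.

That requires a binding pocket that survives purification. Yours is unfolded in guanidinium while the column is washed, so any nucleotide flows away, and the refolding buffer offers no replacement.

Take the simple route. Use the protein after its overnight refolding, set up equal amounts with and without ATP, and read the difference as its ATP requirement. Extra days of dialysis would have nothing to remove.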